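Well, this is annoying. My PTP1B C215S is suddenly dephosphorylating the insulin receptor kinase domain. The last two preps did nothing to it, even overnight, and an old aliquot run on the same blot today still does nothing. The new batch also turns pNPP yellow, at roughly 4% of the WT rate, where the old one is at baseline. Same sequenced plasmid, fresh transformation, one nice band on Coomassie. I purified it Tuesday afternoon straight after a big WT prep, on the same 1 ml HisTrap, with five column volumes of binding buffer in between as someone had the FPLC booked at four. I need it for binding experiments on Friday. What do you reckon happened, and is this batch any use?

You almost certainly carried WT over on the HisTrap. Five volumes of binding buffer won't remove His-tagged protein left from a big prep, and it would then elute with your mutant and run as the same band. Your rate suggests about 4% WT, which is plenty to strip the kinase.

Don't use this batch for binding to anything phosphorylated. Repurifying won't separate the two proteins, and vanadate or other active site inhibitors would compromise the binding you want to measure.

For Friday, I'd do this:

1. Use the old prep if you have enough, as today's blot has just validated it. Spin it and recheck the concentration, and if it is scarce, save it for the key comparison.
2. Otherwise, start a culture today, or use a spare mutant pellet. A starter tonight, expression tomorrow and purification the next morning is tight, so move the binding run if necessary.
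3. Purify on a new column or about 1 ml of unused nickel resin by gravity, which also avoids the FPLC queue. Use fresh buffers, desalting columns and concentrators. If you need the FPLC or a shared gel filtration column, clean it first with 0.5 M NaOH where compatible, including the loop and sample lines.
4. Test the new prep on pNPP beside the old one, with WT at 1% and 0.1% to show your detection limit. Then incubate it with the kinase for the length of your binding experiment and blot for pTyr.

If a prep on clean resin is still active, suspect WT in the culture or plasmid tube. Sanger sequencing easily misses a few percent, so start from a single colony and sequence that clone.

Before reusing the HisTrap, strip it with EDTA, wash with NaOH and recharge it, then label it for WT only. In future, give C215S its own column and purify it first.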